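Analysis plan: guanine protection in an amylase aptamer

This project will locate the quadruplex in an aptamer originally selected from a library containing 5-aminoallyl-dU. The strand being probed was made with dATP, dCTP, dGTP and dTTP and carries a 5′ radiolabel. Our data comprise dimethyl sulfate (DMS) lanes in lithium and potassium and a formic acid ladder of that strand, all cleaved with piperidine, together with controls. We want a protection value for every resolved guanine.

Extra bands must be allowed for in both reactions when the probed DNA itself contains aminoallyl-dU, which is cleaved where thymine would leave a gap. This strand was made with dTTP, so the standard assignments apply. We will read the ladder as A+G and the DMS lanes as G, expecting gaps at C and T. Numbering will be fixed on a distinctive cluster and checked against the sequence. Following background subtraction and normalisation to total lane signal, each guanine will be scored as 1 − (potassium intensity / lithium intensity).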